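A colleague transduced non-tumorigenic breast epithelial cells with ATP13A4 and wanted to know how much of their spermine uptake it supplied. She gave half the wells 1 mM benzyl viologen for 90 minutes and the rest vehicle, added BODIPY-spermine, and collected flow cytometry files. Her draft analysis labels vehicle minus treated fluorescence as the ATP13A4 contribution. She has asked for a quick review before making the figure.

Repeat the experiment with a different blocker, giving 10 µM methylglyoxal bis(guanylhydrazone), known as MGBG, for 30 minutes before the probe. MGBG resembles spermidine and competes for uptake. Benzyl viologen inhibits native uptake in some cells, but in breast epithelial overexpressers like hers, expect it to leave fluorescence near the vehicle level. Her subtraction would then credit ATP13A4 with almost nothing, even though overexpression can raise spermine uptake by tens of times.

The repeat should include parental cells and the inactive D486N mutant, each with and without drug. After two hours with 1 µM probe, she should wash the cells, read mean fluorescence and subtract background. Wild-type vehicle minus mutant vehicle is the transporter's contribution. MGBG should narrow that gap, though it may not close it.

She also needs a viability check, since overexpressers tolerate MGBG less well. The compound has other targets, and support for this choice rests on a single cell background, so keeping a few benzyl viologen wells will let her check both drugs in her own line.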